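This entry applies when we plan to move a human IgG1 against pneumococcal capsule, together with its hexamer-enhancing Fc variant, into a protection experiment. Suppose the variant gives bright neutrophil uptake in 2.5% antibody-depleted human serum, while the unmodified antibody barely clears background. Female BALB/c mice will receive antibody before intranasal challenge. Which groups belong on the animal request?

1. Count the unmodified antibody as potentially protective. A parent that looks nearly inactive in dilute human serum can still drive uptake in mouse serum and protect mice. This is known for one pneumococcal antibody, so ours needs testing.
2. Before fixing numbers, titrate both antibodies against the challenge strain in human and BALB/c serum, at 2.5% and one higher concentration, with the same human neutrophils. Include no-antibody, irrelevant-IgG and heat-inactivated controls, and compare raw fluorescence. If mouse serum or extra serum narrows the gap, size the experiment for a smaller variant advantage.
3. Keep both candidates even if mouse serum disappoints, because it is not established as the better predictor of protection.
4. Dose the parent at the variant's dose and at triple that dose. The variant can win at equal doses while roughly threefold more parent protects about as well.
5. Request four groups whatever the plate shows: buffer, 100 µg variant, 100 µg parent and 300 µg parent. Inject intraperitoneally 3 hours before challenge, and record 24-hour bacteremia and 7-day survival.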